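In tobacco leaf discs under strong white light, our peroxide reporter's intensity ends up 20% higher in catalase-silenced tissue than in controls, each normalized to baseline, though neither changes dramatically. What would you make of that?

It is plausibly a real, modest peroxide increase. Strong light drives photorespiration, which makes peroxide in peroxisomes, and catalase normally removes it. A small effect is reasonable, especially with a reporter in the cytosol or chloroplast, where other scavengers buffer the rise. However, 20% more intensity doesn't mean 20% more peroxide, and I'd check a few things before relying on it.

- Light changes pH, particularly in the stroma, and older HyPer sensors brighten with alkalinization. The two tissues may differ in this, so repeat with the peroxide-insensitive version of the reporter. If the gap persists, it isn't peroxide. HyPer7 or roGFP2-Orp1 largely avoids the pH problem.
- Bleaching, chloroplast movement and autofluorescence from stressed tissue can all alter intensity. See whether the silenced discs rose or the controls fell, use an excitation ratio if your sensor allows it, and image reporter-free discs from both groups. With a single-wavelength sensor such as HyPerRed, bleaching by the lamp's blue component may keep traces flat or falling while peroxide rises. To check this in your discs, divide each normalized trace by the insensitive version's normalized average for the same tissue, light and time point. Values above 1 suggest a peroxide rise.
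- Silenced tissue may start partly oxidized, so normalizing to baseline could hide much of the effect. Compare starting ratios, and find the sensor's range by infiltrating parallel discs with 10 mM DTT or 10 to 100 mM peroxide.

The most informative next experiment is to suppress photorespiration. Illuminate both groups in normal air and in about 3,000 ppm CO2. If high CO2 closes the gap and the insensitive reporter shows no difference, you have good evidence for photorespiratory peroxide.

Use matched leaves without lesions from five or six plants per group, count plants as the replicates, and confirm that catalase activity is reduced. Rest the discs for a few hours after cutting to let the wound response subside, keep their temperature steady, and float them with the air spaces unflooded, since flooding restricts gas exchange.

If the difference remains marginal, treat control discs with about 2 mM aminotriazole to inhibit catalase independently. A larger response would suggest that your silencing is only partial.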